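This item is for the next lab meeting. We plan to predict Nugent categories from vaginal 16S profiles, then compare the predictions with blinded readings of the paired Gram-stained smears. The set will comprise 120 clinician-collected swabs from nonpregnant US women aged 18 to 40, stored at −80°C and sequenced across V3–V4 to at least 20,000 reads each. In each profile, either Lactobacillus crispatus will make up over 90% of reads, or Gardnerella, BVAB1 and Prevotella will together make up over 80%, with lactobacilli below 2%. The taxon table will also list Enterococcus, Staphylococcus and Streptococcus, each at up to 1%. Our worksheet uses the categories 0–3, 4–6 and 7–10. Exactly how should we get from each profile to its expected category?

We are predicting a count of shapes from proportions of DNA, so let's see where the two could part company. Nugent scoring gives 0 to 4 points for scarcity of large Gram-positive rods, 0 to 4 for small Gram-variable or Gram-negative rods, and 0 to 2 for curved rods.

Could the lactobacilli be misread? That is a concern with L. iners, which stains variably, but our dominant species is L. crispatus, a conspicuous Gram-positive rod. When abundant, it scores zero, and a modest background of small rods should usually leave us within 0–3.

In the other group, absent lactobacilli and abundant Gardnerella or Prevotella give 4 + 4 = 8. BVAB1 is curved and can be counted as Mobiluncus, taking us as high as 8 + 2 = 10. That changes the score but leaves the category intact. We could slip to intermediate if a few lactobacilli remain visible and curved rods are absent, as in 2 + 4 = 6, but that should be uncommon with lactobacilli below 2%.

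Enterococcus, Staphylococcus and Streptococcus are cocci, which earn no points, and at up to 1% each they are unlikely to confuse a reader. Extraction, primer and copy-number biases can shift proportions, but hardly enough to exchange such extreme profiles. Storage at −80°C preserves DNA well, and 20,000 reads is ample for establishing dominance. Reads do not measure bacterial load, so an occasional sparse smear could disagree, but our ages and community types give little reason to expect many.

So we should assign 0–3 to every profile with over 90% L. crispatus, and 7–10 to every profile with over 80% Gardnerella, BVAB1 and Prevotella combined and under 2% lactobacilli. We predict 4–6 for none and make no adjustment for the cocci. We can be confident that the large majority of blinded readings will agree.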